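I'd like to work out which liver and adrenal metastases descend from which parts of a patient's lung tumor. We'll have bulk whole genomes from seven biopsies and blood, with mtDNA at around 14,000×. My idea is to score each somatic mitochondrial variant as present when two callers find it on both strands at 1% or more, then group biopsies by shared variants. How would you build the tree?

Choose the markers first, because every branch rests on them. At 1%, tumor genomes can yield surplus T>G calls that survive deep coverage, caller agreement, strand filters and comparison with blood. If these are artifacts, as is suspected, they could create false branches or false links.

1. Select variants above 5% in at least one biopsy and below 1% in blood, keeping your other filters.

2. Record their read fractions in every biopsy. Real variants can sit below 5%, so score a faint signal elsewhere as unresolved.

3. Before admitting weaker markers, compare strand-specific spectra at 1–5% and above 5%, with the control region on its own. Go lower if they match, confirming key markers in an independent library. Keep 5% if the weak calls gain T>G or lose strand bias, or if one patient gives too few calls to judge.

4. Where a link depends on a faint variant, validate it in an independent, error-corrected library.

Then group the biopsies by the accepted markers, and draw only the branches those markers support.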